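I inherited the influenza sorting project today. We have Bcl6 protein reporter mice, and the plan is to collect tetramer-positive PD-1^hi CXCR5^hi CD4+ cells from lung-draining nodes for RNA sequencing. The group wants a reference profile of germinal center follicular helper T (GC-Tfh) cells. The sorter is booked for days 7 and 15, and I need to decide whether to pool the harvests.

Pooling assumes that this gate captures one stage on both days. But GCs only get going after day 7, so my first sort would probably precede them. Those cells should be reporter-positive from priming, yet only as bright as the intermediate PD-1+ CXCR5+ population. By day 15, I expect far more Bcl6 in that very gate. Mixing them would blur the reference.

So I need brightness, plus independent proof of GCs. I will lock the CXCR5-negative, intermediate and high gates on tetramer-positive CD44^hi cells and record mean reporter intensity in each, and in naive cells. Then I will work out (high − naive) / (intermediate − naive), keeping the raw numbers in case the denominator drifts. I will also count GC B cells and section companion nodes for GL7+ IgD-negative areas.

A sample gets my GC-Tfh label only with a ratio clearly above 1 and visible GCs. Other groups' results are mixed, so I will test this before sequencing. I will keep early cells separate, without claiming that they are proven precursors.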